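Laboratory stocks accumulate traits that nobody selected, and experiments inherit them. An inbred fruit fly line, for example, may lay eggs that often fail to hatch. Compare mutant mothers with that line alone, and a harmful mutation can seem innocent, since both hatch badly for different reasons. Counting more eggs cannot repair the faulty reference.

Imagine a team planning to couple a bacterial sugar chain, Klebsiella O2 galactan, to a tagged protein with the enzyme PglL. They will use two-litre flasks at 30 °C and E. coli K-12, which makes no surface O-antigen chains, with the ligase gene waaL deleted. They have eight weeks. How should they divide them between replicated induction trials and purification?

Their equivalent of the fly line is K-12, which still carries most of the genes for its missing sugar chains. Every induction trial would share that background, so careful replication could identify the best of several needlessly poor yields.

Those remaining genes can suppress coupling even without waaL. For this enzyme and sugar, deleting the block from wbbH through wbbL can raise the modified share from about a tenth to nine tenths, and sugar yield some twelvefold. Because other systems do well with the block intact, week one should go to measuring that share on an unsaturated blot. If it is low, schedule the deletion and a matched comparison next, and save induction trials and column sizing for the final host.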